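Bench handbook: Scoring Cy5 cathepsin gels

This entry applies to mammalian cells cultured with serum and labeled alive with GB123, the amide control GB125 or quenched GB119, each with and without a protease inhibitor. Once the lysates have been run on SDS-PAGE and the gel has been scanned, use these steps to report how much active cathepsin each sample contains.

1. View the entire gel, and expect strong fluorescence around 66 kDa in both the GB123 and GB125 lanes. These non-quenched probes label serum albumin independently of the warhead, and the label persists through denaturation.
2. Expect that band to be weak with GB119, apparently because albumin does not release the quencher.
3. Score only inhibitor-sensitive bands that GB125 does not produce, since staying on the gel does not prove a warhead reaction.
4. Quantify those bands one by one, because summing the lane includes albumin and overstates activity.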